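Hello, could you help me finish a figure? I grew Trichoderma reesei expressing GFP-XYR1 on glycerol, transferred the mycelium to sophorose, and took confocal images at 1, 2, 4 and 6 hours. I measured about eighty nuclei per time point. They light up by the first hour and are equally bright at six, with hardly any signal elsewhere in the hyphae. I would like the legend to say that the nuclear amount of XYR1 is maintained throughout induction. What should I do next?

Hold that legend until you have checked what is glowing. XYR1 could be disappearing while its tougher GFP tag survives, apparently trapped in the nuclei.

1. Repeat your four time points, freezing mycelium as you image. Extract cold with protease inhibitors.
2. Blot about 20 µg per lane with anti-GFP, retaining both the fusion and 27 kDa free GFP.
3. Divide the full-length signal by all GFP-specific signal in each lane.

If that fraction stays high, your images are a reasonable proxy. Otherwise, report the loading-normalized full-length band, using nuclear fractions for any specifically nuclear claim.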